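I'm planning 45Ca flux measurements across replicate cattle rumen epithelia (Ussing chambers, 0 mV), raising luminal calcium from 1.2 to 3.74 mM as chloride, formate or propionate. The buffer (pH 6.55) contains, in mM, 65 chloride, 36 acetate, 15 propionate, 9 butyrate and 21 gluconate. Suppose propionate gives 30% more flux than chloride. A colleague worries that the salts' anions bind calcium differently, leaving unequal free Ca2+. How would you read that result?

Consider what the epithelium meets when you add the salt. It is already bathed in 60 mM short-chain fatty acids and 21 mM gluconate, which bind a fair share of the calcium in every chamber. The extra 2.54 mM calcium brings only about 5 mM anion, so propionate rises from 15 to about 20 mM in one arm, while the main ligand pool stays the same.

Your colleague's mechanism is real, but these monocarboxylates bind calcium weakly, with association constants of roughly 3 to 10 per molar. An extra 5 mM would lower free Ca2+ by roughly 1 to 4% relative to chloride. Explaining your result would take about 30% more free calcium with propionate, so the effect is both far too small and in the wrong direction.

Over the following minutes, the cells take up propionate, partly as the acid and partly in exchange for bicarbonate, which can support calcium uptake linked to proton exchange. Could the extra load instead injure them and open a leak? That is unlikely, since this pH and fatty acid concentration are mild for rumen tissue and the osmotic addition is matched across salts. Stable, comparable conductance would confirm it.

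I would read the 30% as a real stimulation of calcium flux by the propionate salt under these conditions, which unequal free Ca2+ does not explain. It is a sizeable response to a small increment in fatty acid, and the flux alone won't identify the transporter. If you measure only mucosal-to-serosal movement, you will need the reverse flux to call it net absorption.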